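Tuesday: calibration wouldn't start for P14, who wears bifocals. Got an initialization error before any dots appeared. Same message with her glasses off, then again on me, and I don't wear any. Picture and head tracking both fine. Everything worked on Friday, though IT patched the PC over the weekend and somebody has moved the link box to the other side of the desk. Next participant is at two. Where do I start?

Start with the eye tracking runtime (SRanipal on a Vive Pro Eye), which the patch may have stopped or blocked. Failing on you too rules out her bifocals. Retry calibration on yourself after each step.

1. Quit SteamVR and SRanipal, run SRanipal as administrator, then reopen SteamVR and check that eye tracking is enabled.
2. Power off the link box, reseat its cables and use the original USB 3 port, without hubs or extensions. Power on and reboot. The eye tracker can fail to connect even when head tracking works.
3. Ask IT to check for blocked services or changed drivers, then reinstall SRanipal or roll back the patch. Warn them now, with a screenshot of the error.

If it still fails at half past one, rebook your two o'clock along with P14.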